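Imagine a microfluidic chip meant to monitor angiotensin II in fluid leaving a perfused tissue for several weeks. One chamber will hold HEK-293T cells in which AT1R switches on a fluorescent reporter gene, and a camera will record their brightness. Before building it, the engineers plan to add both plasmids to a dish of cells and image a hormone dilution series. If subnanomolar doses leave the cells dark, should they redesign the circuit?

They would be judging too early. When both genes are delivered transiently, this sensor needs over a hundred times more hormone for a half-maximal response than a selected pool with AT1R in its genome. That holds even when the pool receives its reporter transiently. Changing plasmid proportions can change brightness, but you cannot bank on it closing that gap. The chip needs lasting cells anyway. So integrate the receptor, select a pool, add the reporter and image the full dilution series. Let that curve determine whether the circuit needs changing.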